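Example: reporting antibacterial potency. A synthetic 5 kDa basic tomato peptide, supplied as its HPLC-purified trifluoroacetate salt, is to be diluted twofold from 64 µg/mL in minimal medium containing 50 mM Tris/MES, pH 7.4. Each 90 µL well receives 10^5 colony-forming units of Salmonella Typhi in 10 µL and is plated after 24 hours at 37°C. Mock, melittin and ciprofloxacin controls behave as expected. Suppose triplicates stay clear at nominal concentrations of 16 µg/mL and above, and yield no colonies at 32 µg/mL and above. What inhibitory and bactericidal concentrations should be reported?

Let's check what broth dilution assumes. It was built around small, soluble antibiotics that stay in solution at the concentration we add. A basic peptide can stick to plastic, and its weighed mass includes counterions and water. Those effects could leave the free concentration below the nominal one, so we would be understating potency. They justify labelling our values as nominal and specific to this medium, but they do not move the observed endpoints.

Could trifluoroacetate be doing the killing? If we allow roughly 20% of the salt's mass, 32 µg/mL brings about 6 µg/mL, or 55 µM. We would expect antibacterial effects to require millimolar levels or more, and 50 mM buffer easily absorbs any residual acid. That explanation falls far short.

We also need empty plates to mean death. Each well starts with 10^5 colony-forming units, so 99.9% killing leaves 100, and plating even 10 µL would give about ten colonies at that threshold. Zero colonies meets the criterion. Carried-over peptide is unlikely to suppress survivors once diluted into agar from only twice the inhibitory concentration.

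We should report a minimum inhibitory concentration of 16 µg/mL and a minimum bactericidal concentration of 32 µg/mL, nominally about 3.2 and 6.4 µM before correcting for salt content, in this medium at 24 hours. If those labels precede inoculation, the final concentrations are 14.4 and 28.8 µg/mL, a difference well within one dilution step. The twofold ratio supports bactericidal activity.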